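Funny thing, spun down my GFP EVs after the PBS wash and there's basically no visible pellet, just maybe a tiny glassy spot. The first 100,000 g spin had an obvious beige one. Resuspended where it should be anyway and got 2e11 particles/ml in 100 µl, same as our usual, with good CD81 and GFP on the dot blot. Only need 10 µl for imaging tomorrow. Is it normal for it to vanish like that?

Yes, that's normal. Clean EV pellets at this scale are often invisible or just a glassy spot. Much of the first beige pellet was probably medium protein and other material that came down with the vesicles and was removed by the wash. With your usual count in your usual volume, plus good CD81 and GFP, nothing suggests you lost the prep.

Keep tomorrow's 10 µl at 4°C in a low-binding tube, away from light, and freeze the rest in single-use aliquots at −80°C. Mix gently before imaging. That aliquot holds about 2e9 particles, so you'll probably need to dilute it if you want to resolve single spots.

Next time, mark where the pellet should land before spinning, so you know where to rinse.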